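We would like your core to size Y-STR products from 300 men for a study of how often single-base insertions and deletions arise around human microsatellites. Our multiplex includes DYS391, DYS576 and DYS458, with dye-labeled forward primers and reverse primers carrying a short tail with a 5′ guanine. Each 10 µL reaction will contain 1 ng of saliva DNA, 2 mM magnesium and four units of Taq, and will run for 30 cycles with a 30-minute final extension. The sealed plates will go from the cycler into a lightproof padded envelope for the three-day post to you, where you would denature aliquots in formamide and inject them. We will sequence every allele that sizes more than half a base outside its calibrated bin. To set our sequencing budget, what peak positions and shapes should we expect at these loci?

My first thought is one sharp peak per locus, at the tailed amplicon length plus one base, because the 5′ guanine and long final extension favor complete adenylation of the labeled strand. These are tetranucleotide repeats, so I'd also expect modest stutter four bases shorter.

What could disturb that? Incomplete adenylation would give a peak one base short, but 1 ng of template with plenty of enzyme makes that unlikely. The envelope protects the dyes, sealing limits evaporation, and formamide denaturation deals with duplexes. DNA itself should easily survive three days.

But the polymerase survives too. Four units in 10 µL is 0.4 units per µL, against a typical 0.025 to 0.05, and nothing stops the reaction before posting. The products will spend three days at ambient temperature with active Taq, magnesium and leftover nucleotides. A second untemplated addition is normally very inefficient, yet that much enzyme and time might make it visible. I can't dismiss that, and it would mimic precisely the single-base insertion being sought.

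Would calibration absorb it? Only if the calibrators were altered equally, and partial addition could vary with locus and postal temperature. A real insertion at these single-copy loci should move the whole peak in an occasional man, whereas extra addition should affect many samples and often leave some signal in the bin.

So I expect mostly in-bin main peaks, with a real risk of shoulders, doublets or even dominant peaks about one base longer. I'm confident that true single-base variants will be uncommon, but unsure how large the artefact would be. I'd stop the reactions straight after cycling with EDTA in excess of the magnesium, and compare a posted pilot with frozen aliquots before fixing the budget. If they match, I'd budget for sequencing only a few percent of alleles.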